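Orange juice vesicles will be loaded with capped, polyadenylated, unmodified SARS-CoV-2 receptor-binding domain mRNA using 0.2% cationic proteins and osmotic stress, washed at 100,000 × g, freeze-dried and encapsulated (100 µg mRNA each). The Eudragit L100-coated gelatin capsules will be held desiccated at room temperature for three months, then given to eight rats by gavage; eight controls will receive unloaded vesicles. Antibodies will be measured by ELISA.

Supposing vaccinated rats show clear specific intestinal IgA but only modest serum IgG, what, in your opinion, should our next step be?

Clear intestinal IgA with modest serum IgG suggests a mainly mucosal response, as expected from capsules that open in the small intestine. Three months of storage could have reduced the intact mRNA dose, but drying greatly slows hydrolysis, and a specific response above the controls indicates that enough survived to make antigen. Partial loss would tend to weaken both responses, so it would not readily explain the bias towards IgA.

The mucosal interpretation holds, and the next step is to test function. Measure ACE2-binding inhibition or pseudovirus neutralisation in intestinal washes and sera from both groups, normalising washes to total IgA. If serum activity is weak and systemic protection is the goal, compare oral and intramuscular boosters.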